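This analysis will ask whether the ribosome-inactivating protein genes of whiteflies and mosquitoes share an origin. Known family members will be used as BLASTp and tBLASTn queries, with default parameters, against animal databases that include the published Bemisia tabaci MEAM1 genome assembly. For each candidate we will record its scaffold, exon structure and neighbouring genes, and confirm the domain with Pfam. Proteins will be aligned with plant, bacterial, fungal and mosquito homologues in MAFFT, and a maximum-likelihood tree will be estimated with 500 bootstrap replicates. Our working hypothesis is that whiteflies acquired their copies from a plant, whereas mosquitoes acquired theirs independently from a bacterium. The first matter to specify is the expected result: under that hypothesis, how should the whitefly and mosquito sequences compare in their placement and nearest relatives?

A gene tree groups sequences by their own ancestry, so a horizontally acquired gene should fall among relatives from its donor lineage, regardless of the species now carrying it. Bootstrap values indicate how consistently the alignment supports each grouping.

Contaminating plant DNA in an assembly from a sap-feeding insect could also produce a plant-like sequence. The scaffold records address this possibility, since a candidate embedded among ordinary insect genes is unlikely to have come from the meal.

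Under our hypothesis, the whitefly and mosquito sequences should therefore form separate clades. The whitefly proteins should nest within, or sit as sister to, a group of plant homologues, while the mosquito proteins should have bacterial homologues as their nearest relatives. Each insect group should be closer to its proposed donor group than to the other insects. Good bootstrap support, roughly 70% or more, on the branches separating them would favour two independent acquisitions. A well-supported clade containing only the two insect groups would favour a shared origin, and weak support would leave the question unresolved.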